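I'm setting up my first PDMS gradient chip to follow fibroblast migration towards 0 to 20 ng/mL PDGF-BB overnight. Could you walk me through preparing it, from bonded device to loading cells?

Assuming a flow-driven gradient mixer, leak-test the chip, flush with 70% ethanol for 10 minutes, then rinse thoroughly with sterile PBS. Coat with 10 µg/mL fibronectin for an hour at 37 °C and rinse with medium, keeping the channels wet. Equilibrate all media in the incubator overnight to limit bubbles.

Load serum-starved fibroblasts through the outlet at 1 to 2 million cells/mL, then let them spread without flow for 2 to 3 hours.

Connect syringes containing 0 and 20 ng/mL PDGF-BB in medium with 0.5% serum and 0.1% BSA, joining droplet to droplet. Start around 0.2 µL/min per inlet, with fluorescent dextran in the PDGF stream to check the gradient. Image every 10 minutes at 37 °C and 5% CO2, alongside a no-PDGF control.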